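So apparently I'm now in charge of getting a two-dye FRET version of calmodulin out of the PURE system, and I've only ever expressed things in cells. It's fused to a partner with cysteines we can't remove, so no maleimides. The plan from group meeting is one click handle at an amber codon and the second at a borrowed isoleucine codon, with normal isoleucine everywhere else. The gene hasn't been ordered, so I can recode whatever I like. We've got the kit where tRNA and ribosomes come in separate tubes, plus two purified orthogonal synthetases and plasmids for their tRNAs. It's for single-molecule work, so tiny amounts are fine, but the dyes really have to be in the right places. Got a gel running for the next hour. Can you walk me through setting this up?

Use ATA as the borrowed codon, because E. coli reads it with a dedicated minor tRNA that you can remove. Order the gene with one TAG, one ATA, all other isoleucines as ATC or ATT, a T7 promoter, a ribosome binding site, a C-terminal Strep tag and a TAA stop.

Deplete that tRNA, Ile2, with a biotinylated complementary oligo, and get the kit version lacking RF1. Assuming your synthetases are the usual Methanocaldococcus tyrosyl and pyrrolysyl types with suitable specificities, put azidophenylalanine at amber and trans-cyclooctene lysine at ATA, since the pyrrolysyl enzyme tolerates anticodon changes. Transcribe, gel-purify and refold both tRNAs.

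Start with 25 µL, 250 ng template, 1 mM each analogue, 1 to 5 µM each synthetase and 10 µM each tRNA, for three hours at 37 °C in the dark. Purify promptly to remove thiols, then label with tetrazine dye, wash, and follow with DBCO dye.

Before trusting any FRET, omit each analogue in turn, which should nearly abolish full-length protein. Also order a control gene with neither special codon. It should stay unlabelled, and catches your new tRNA misreading methionine codons. If ATA leaks despite thorough depletion, the main native isoleucine tRNA may be reading it through a third-position G:A mismatch. Raise your ATA tRNA toward 30 µM, then try hyperaccurate S12 ribosomes, which tend to reject that pairing. Neither is certain to work here, so recheck labelling and both controls. If ATA stays leaky, use a second stop codon or a four-base codon instead.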